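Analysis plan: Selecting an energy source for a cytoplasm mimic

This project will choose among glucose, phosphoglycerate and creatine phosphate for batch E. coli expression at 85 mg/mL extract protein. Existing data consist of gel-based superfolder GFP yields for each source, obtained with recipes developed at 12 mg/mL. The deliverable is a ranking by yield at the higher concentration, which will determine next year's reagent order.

Ranking will wait for NTP titrations. The NTP optimum rises with extract concentration and differs among energy sources, so recipes from dilute reactions could misorder the candidates. Each source will receive 1×, 2× and 3× NTPs at both extract concentrations, extending toward 6× if still improving (1× is 1 mM each ATP and GTP, 0.67 mM each CTP and UTP). Inhibition in dilute extract will not disqualify a dose. After magnesium retuning, we will rank sources at their own optima at 85 mg/mL, confirming on separate days because optima may vary between preparations.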